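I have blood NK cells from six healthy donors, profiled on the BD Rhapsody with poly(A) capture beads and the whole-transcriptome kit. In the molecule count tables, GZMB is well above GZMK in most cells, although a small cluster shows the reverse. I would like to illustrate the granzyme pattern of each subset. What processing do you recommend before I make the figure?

Ordinary gene-level processing will do. Uneven probe yields can skew comparisons like this in Flex, where several probe pairs are added together for each gene. Your molecules were collected by poly(A) capture, so that source of bias is absent and probe filtering has no role.

Start with the pipeline's corrected molecule counts for called cells. Remove low-quality cells, doublets and contaminating T cells, which can also express granzymes. Normalize each remaining cell to a common total and apply a log(1 + x) transformation.

Next, cluster the cells and label the subsets using other markers, such as NCAM1, SELL and FCGR3A. Confirm that the small cluster appears in several donors and is not simply a group of shallowly sequenced cells.

For each donor and subset, calculate the mean normalized expression and detection fraction of each granzyme, keeping the zeros. Show the overall pattern in a dot plot, with donor values alongside. If the reversal holds across donors, report it as a difference in relative expression between the subsets.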